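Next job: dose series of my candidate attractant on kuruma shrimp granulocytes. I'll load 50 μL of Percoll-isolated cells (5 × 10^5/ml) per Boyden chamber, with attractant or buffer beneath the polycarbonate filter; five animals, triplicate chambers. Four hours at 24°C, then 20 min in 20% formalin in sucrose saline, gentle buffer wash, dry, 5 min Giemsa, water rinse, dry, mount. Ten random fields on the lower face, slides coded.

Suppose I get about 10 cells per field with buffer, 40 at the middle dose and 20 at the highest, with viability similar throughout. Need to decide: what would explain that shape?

Let's start with whether we could run out of cells. We load 25,000, and on roughly 10–20 mm² of filter that gives about 200–400 above each high-power field of 0.15 mm². Our peak of 40 is only 10–20% of that, so depletion is unlikely, and it would produce a plateau anyway.

Next we compare diffusion with migration. A small attractant, diffusing at roughly 300 μm²/s, crosses a 10 μm filter in under a second and builds up around the cells within minutes. Equilibrating wells several millimetres deep takes hours, so a weakening gradient persists while cells crawl through at perhaps a few micrometres per minute. However, the upper face soon sees something approaching half the loaded concentration. Suppose that puts the two faces at 1 and 1.2 times the receptor's dissociation constant: occupancy is 50% against 55%. At a hundredfold higher dose, both are about 99%, and the directional signal nearly vanishes. Four hours also leaves ample time for desensitization.

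Could we instead be losing cells at the top dose? They might cross and drop off, but we would need to lose half of the arrivals selectively, and shrimp granulocytes adhere strongly. Activation could also clump or degranulate them, although halving the count that way should leave obvious aggregates or altered cells on the filter. Similar viability argues against toxicity. A look at the upper face and lower fluid would check both possibilities cheaply.

We most likely have the ordinary bell-shaped chemotactic response. The middle dose gives a readable gradient and fourfold migration, while the highest saturates or desensitizes the receptors and gives only twofold. We should work near the middle dose and, before calling the movement directional, include equal attractant on both sides to measure how much is simply increased motility.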